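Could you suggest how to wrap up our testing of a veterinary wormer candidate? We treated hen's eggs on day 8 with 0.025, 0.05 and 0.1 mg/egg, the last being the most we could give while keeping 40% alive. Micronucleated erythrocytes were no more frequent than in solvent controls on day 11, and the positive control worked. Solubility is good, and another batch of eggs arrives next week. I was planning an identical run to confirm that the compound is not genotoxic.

An identical run could reproduce a false negative, because lethality under 1 mg/egg may keep you below the dose that induces micronuclei. Use next week's eggs for range-finding with one application on day 9, going beyond tenfold your current maximum. Those embryos may tolerate severalfold more, and reaching higher doses is the whole purpose. Then test three or more levels up to the new limit, with both controls and day-11 sampling. Skip repeated dosing, which has no proven detection benefit. The supporting evidence is slim, so let your own survival data confirm the extra tolerance.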